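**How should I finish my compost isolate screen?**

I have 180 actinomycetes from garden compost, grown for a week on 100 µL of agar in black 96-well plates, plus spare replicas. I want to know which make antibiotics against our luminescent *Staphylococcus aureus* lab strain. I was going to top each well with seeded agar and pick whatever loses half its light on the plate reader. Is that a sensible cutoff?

**Best answer**

Change the overlay first: add the reporter in broth. Hydrophobic antibiotics seem to spread poorly through agar, so cells die above the colony but survive in a glowing ring at the wall. Your reader sums the well, and with full signal at least a thousand times background, even 1% remaining light can conceal a producer.

Grow the reporter to OD600 0.4, adjust to 5 × 10^7 CFU/mL, dilute 1:100 in nutrient broth and add 100 µL per well. Incubate humidified at 30°C, then read at 24 hours and again at 48 for slower producers.

Drop the 50% cutoff too, because nonproducers can dim the reporter just by competing with it. Include reporter-free blanks and accept only signals at or below **blank mean + 4 × blank SD**.

Run triplicates, check that this threshold separates known nonproducers from a known hydrophobic-antibiotic producer, and image a plate for rings. Recover hits from your replicas and confirm them independently. You will get a yes-or-no shortlist that misses weak producers.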